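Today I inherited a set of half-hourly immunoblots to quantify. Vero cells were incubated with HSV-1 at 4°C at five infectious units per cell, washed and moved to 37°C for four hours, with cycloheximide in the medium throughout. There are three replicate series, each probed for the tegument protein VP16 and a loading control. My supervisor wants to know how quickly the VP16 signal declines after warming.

These bands come from protein carried in by virions, pooled across each well. Pooling becomes misleading when the signal depends on new viral expression, whose onset varies between cells even after synchronized nuclear entry. For that I would consider 39°C and a multiplicity around 20. Here cycloheximide blocks translation, so there is no staggered production of viral proteins, and the cold binding step sets an appropriate clock. I will use the blots as they are, normalize to loading and time zero, and report the decline across replicates under cycloheximide.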